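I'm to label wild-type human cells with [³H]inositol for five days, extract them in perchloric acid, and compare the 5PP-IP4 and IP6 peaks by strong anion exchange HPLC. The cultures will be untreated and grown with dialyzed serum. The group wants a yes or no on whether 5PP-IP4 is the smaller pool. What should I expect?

I'll be assigning counts by retention alone, so any fellow traveler will swell my figure. That may well happen here. Although the 5PP-IP4 peak can be largely IP6 kinase-dependent, a remnant survives complete knockout, probably a different compound. To measure the dependent share, I'd need that knockout, with the earlier minor IP5, which rises, integrated separately.

But could extra counts change this answer? They can only make 5PP-IP4 look bigger. If the whole peak is far below IP6, the true pool is further below still. Each molecule has one inositol ring, so the counts compare directly.

I'll run the wild type as planned and integrate normally. I expect a minor peak ahead of a much larger IP6 peak, and the answer yes.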